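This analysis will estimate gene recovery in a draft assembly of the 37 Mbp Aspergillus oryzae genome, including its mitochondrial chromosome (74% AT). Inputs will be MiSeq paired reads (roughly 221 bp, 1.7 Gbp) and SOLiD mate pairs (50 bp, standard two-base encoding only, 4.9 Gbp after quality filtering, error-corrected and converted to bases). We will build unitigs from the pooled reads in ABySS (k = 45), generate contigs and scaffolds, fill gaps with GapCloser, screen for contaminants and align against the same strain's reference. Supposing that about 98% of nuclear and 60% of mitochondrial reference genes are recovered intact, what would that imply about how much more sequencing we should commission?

This result would not justify commissioning more sequencing until we have reassembled the existing data. MiSeq alone provides roughly 46-fold coverage and SOLiD about 130-fold. Nuclear recovery is nearly complete, and the multicopy mitochondrial chromosome should be covered more deeply still, so a shortage of reads is unlikely.

A more plausible cause is pooling the reads when building unitigs. SOLiD data can be poorer in AT-rich sequence, and one uncorrected colour error can corrupt every downstream base on conversion. At k = 45, each 50 bp read supplies only six k-mers, so one error can spoil them all. At mitochondrial depth, recurring errors can survive coverage cutoffs and fragment the graph. More of the same data would not fix that.

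We will therefore build unitigs from MiSeq alone, reserve SOLiD for scaffolding, and map MiSeq reads to the missing genes. Restored genes would implicate pooling, while well-covered genes that remain broken would point to assembly settings or annotation. Only true coverage gaps would warrant a small, targeted or PCR-free run.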